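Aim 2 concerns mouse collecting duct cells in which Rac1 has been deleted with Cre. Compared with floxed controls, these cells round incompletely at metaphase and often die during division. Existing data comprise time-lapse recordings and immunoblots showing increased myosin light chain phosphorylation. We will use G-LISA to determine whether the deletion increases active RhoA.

The primary comparison will be mutant versus control in G2, because Rac1 loss can raise RhoA just before mitosis, and mixed cultures dilute that signal even when phosphomyosin is high. Cells will receive 9 µM RO-3306 for 18 hours and be lysed immediately, before either genotype enters mitosis. Asynchronous and double-thymidine-blocked cultures will run alongside. Genotypes will be compared within each condition at equal protein across at least three independent experiments. G2 samples must show high cyclin B1 and low phospho-histone H3. A normal asynchronous value will not count as excluding RhoA.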